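**Choosing an outcome before a sample size**

An RNA biologist would naturally assume that washed chromatin holds only transcripts still being made. Faster splicing should then tilt the treated-to-control profile along an intron. Yet the profile can stay flat, probably because excised introns linger and contribute the opposite tilt, and the change gets attributed to transcription instead.

More generally, a measurement with two sources can remain steady while both change substantially.

**Worked case**

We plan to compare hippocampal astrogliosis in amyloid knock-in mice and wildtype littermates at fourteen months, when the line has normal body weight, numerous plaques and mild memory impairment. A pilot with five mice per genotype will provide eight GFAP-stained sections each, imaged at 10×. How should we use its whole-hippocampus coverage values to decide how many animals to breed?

The calculation would rest on a sum whose terms may compete. GFAP gained around plaques is the expected signal, like the tilt from new transcripts. GFAP lost elsewhere is the counterweight, like the presumed lingering introns. Coverage may consequently match wildtype or fall below it despite clear focal astrogliosis. We could breed a needlessly large cohort, or power the study to detect a misleading decrease. This reversal is not found consistently across laboratories, so the pilot should check for it.

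Whereas the RNA contributions must be inferred by modelling, these can be separated in the image. Before estimating numbers, apply Analyze Particles to the same thresholded masks, starting at 1400–Infinity µm² with unrestricted circularity. Verify on overlays that clusters survive and most solitary astrocytes do not, then freeze the settings. Size the study for clustered coverage, allowing for litter and the uncertainty of a small pilot, and commit to reporting both clustered and total coverage by subregion.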